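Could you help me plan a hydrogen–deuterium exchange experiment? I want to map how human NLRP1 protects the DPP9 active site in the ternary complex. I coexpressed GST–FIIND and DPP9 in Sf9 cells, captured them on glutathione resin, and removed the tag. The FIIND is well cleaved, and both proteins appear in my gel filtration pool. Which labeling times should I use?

Rebuild the sample before choosing times. The active site binds a second, free UPA, and cleaved FIIND holds its own UPA too tightly to supply it. Your pool probably contains a weak binary complex that copurifies but separates on dilution.

Add a third virus encoding SUMO fused directly to UPA at residue 1213. Reports differ between laboratories, so compare both preparations by SEC–MALS at 0.5–1 mg/ml. Bare DPP9 dimer reads 190–200 kDa. Start a labeling pilot once you see a leading peak of 250–265 kDa that depends on added UPA.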